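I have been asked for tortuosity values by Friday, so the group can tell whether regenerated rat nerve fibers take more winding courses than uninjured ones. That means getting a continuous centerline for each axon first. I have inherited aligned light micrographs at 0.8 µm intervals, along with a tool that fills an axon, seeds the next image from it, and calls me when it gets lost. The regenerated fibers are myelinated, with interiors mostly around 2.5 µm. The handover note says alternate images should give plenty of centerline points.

My deadline depends on how often I must rescue a trace. Below about 4 µm, an interior covers so few pixels that a small bend or alignment error makes the seed miss. Using alternate images would halve my steps but more than double the failures per step, leaving roughly a third more rescues. I will therefore trace every image and calculate tortuosity from those centerlines. The penalty is uncertain for this tool, so I will first run one short stretch both ways, with identical axons, and compare total stops.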